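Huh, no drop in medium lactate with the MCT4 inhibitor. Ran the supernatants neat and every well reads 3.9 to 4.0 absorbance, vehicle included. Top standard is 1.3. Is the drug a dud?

You can't tell yet, because the assay is saturated. An absorbance near 4 is the reader's ceiling, so even a large drop would be invisible.

Dilute leftover vehicle supernatant 1:10, 1:30 and 1:100 in assay buffer, then rerun everything at whichever dilution lands mid-curve. Include equally diluted cell-free medium, since serum contributes lactate. Diluting the developed wells won't rescue them, as the reagents may be exhausted.

If there is still no difference, lactate may have built up inside and restored export despite a working drug. This varies between lines, so switch cells into fresh medium with drug, sample at 15 to 60 minutes, and check whether intracellular lactate rises. MCT1 can also carry the export, so try adding 100 nM AZD3965 before giving up on your compound.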